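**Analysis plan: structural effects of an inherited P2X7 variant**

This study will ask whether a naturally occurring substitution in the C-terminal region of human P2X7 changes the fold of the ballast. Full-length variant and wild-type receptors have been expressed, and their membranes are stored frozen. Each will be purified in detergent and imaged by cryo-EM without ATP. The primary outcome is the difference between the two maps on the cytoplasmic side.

**Sample requirement.** Both receptors will be solubilized in 40 mM dodecyl maltoside and 17 mM cholesteryl hemisuccinate (CHS), drawn from one fully dissolved stock. The 8 mM CHS used for rodent orthologs is unsuitable because human P2X7 can lose cytoplasmic density at that level while retaining well-defined extracellular and transmembrane domains. Such a loss could be mistaken for an effect of the substitution, or conceal one.

**Interim check.** Early particles from each sample will undergo 3D classification. We will identify classes that agree elsewhere but differ in the presence of the cap, C-cys anchor and ballast, and record the proportion in the complete class.

**Decision rule.** If many wild-type particles are incomplete, we will check for degradation by gel. If the protein is intact, we will review the extraction CHS before comparing genotypes or attributing anything to flexibility.

**Limitations.** The chosen concentration has only qualitative support, and its adequacy for this variant is unknown. Density missing from the variant alone will be reported as a difference under these extraction conditions.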